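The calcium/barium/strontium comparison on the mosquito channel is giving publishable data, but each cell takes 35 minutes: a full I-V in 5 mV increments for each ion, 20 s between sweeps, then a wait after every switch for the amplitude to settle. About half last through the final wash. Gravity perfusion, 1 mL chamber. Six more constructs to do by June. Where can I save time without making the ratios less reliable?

I'd save most of the time by speeding up solution exchange and trimming the I-Vs, aiming for about 15 minutes per cell.

- Put a gravity-fed multibarrel or low dead volume outlet a few hundred micrometers from the cell. Exchange then takes seconds rather than minutes. Failing that, reduce the bath to about 0.3 mL and run at 2 mL/min.

- Use 10 mV increments, keeping 5 mV spacing around the peaks. About 12 voltages should do, but cover each ion's own peak, because it shifts.

- Try 10 seconds between sweeps, with pulses just long enough to reach peak. Ten repeated pulses in calcium and in barium will show whether inactivation accumulates. Recheck for each construct.

- Keep the return to calcium, since it measures rundown, but reduce it to three voltages around the peak. Putting that check between barium and strontium too means a cell lost late still gives one bracketed ratio.

Alternate the barium and strontium order, start each I-V once three test pulses agree within about 3%, and divide by the calcium amplitude interpolated to that time. Ramps are faster still if you only need peak ratios, but inactivation can bias them differently in each ion.

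Before switching, run the short protocol on four or five cells of your existing construct to check that the ratios match.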